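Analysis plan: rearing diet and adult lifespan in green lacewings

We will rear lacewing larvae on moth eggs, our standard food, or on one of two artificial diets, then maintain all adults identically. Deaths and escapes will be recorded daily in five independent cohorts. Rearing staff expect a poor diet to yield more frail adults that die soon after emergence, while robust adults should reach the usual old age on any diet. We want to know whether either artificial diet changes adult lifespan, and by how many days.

The primary test, fixed before rearing begins, will be the generalized Wilcoxon test for censored data. The customary logrank test works best when the ratio of death rates stays constant with age. We expect a difference concentrated in young adults, which later deaths could dilute or cancel even if mean lifespan changes substantially.

1. All diets will run in parallel within each cohort. Escaped insects will be censored when last seen alive.

2. At each death time, we will take one group's observed minus expected deaths, O−E, with variance V, and calculate Z = Σw(O−E)/√(Σw²V). Setting w to pooled survival emphasizes early deaths. In R's survival package, the call is `survdiff(Surv(day, dead) ~ diet + strata(cohort), data = pair, rho = 1)`.

3. Each artificial diet will be compared with moth eggs, with Holm correction for the two comparisons.

4. Logrank results (`rho = 0`) will always appear alongside. The primary test will stand whichever p-value is smaller.

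5. We will report the difference in Kaplan-Meier mean lifespan, its 95% confidence interval, and each group's age at 75% mortality. Any claim that diets are interchangeable must rest on that interval. Neither a logrank p-value nor a single hazard ratio can bound the days lost.

6. Daily mortality, −ln(1 − deaths/number at risk), will be averaged across cohorts and plotted against age on a log scale. An early gap that closes, recurring across cohorts, will support the expected timing. Parallel lines will indicate proportional hazards.

The timing is so far only a staff expectation, so we will check it in a separate pilot before finalizing this plan. A proportional or late effect there would make logrank the better primary test. A confirmed early advantage will be described as reduced early mortality, because it would not establish slower aging.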